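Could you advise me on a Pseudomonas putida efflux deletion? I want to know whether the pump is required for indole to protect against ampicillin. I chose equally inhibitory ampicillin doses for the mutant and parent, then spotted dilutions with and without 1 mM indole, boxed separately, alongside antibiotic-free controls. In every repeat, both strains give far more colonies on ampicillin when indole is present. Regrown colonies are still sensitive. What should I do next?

Most people would simply compare survival with and without indole at the standard dose, and here that is right. An indole series becomes necessary when a mutant looks unprotected, because its effective dose may have moved. Your mutant is reproducibly protected at 1 mM, so there is no missing response to search for. Divide each ampicillin count by its matching antibiotic-free count, and report how much indole raises that fraction in each strain. Conclude that the pump is not strictly required under these conditions, although it could still contribute.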